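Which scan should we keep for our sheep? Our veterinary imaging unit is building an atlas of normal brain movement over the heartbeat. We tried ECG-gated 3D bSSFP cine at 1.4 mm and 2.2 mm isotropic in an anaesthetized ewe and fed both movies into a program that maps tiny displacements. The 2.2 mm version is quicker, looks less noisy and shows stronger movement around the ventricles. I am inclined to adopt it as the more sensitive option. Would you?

These maps arise when software translates frame-to-frame brightness changes into distances, commonly by phase-based optical flow. Brightness can also vary because a voxel contains pulsating cerebrospinal fluid alongside tissue. Such mixing may add false movement, so a stronger map does not establish better sensitivity.

I would provisionally keep 1.4 mm. In human brain cine, going above approximately 1.8 mm can push estimates upward, even with the matrix and physical smoothing held constant. Support for that boundary is limited, the mixing explanation is untested, and a sheep's smaller anatomy may need finer sampling still.

You can check in one session. Collect each resolution twice, adding a 1.2 mm pair if feasible, while keeping anaesthesia and heart rate steady. Pad the images to identical dimensions, use the same Gaussian width in millimetres, and compare matching regions. If the coarse scans exceed the fine ones by more than the repeats differ, suspect bias. DENSE or phase-contrast velocity integrated over time can provide an independent amplitude check. Then build the entire atlas at one verified resolution.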